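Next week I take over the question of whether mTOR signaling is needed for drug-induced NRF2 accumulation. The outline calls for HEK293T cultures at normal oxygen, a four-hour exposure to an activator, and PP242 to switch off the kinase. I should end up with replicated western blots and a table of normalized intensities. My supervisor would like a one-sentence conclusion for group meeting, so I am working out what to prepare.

A quick "mTOR is essential" could mistake one compound's effect for a pathway requirement. PP242 abolishes this induction in HEK293T cells, but Torin1, rapamycin, and starvation for serum and amino acids all permit it. Results aren't uniform between labs, which means checking ours.

I'll run those four beside vehicle, each with and without activator, and subtract unstimulated from stimulated normalized NRF2. Phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 will tell me whether mTOR was inhibited. The key is raising Torin1 from 250 nM as needed to match or exceed PP242 on all three, including doses severalfold beyond band disappearance.

Is that certain to settle it? No. It tests whether the inhibitors agree, but blank lanes can hide residual activity, and marker loss doesn't prove what changed NRF2. An off-target action is likely, while deeper mTORC1 inhibition remains a possibility.

It is still enough to choose my sentence. A block by PP242 alone gets "probably off-target." No block despite near-complete marker loss gets "no detectable requirement under these conditions." If both drugs block, I'll say "plausible" and start genetic confirmation.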